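A biochemist would naturally assume that detergent separates DNA from a protein fixed with glutaraldehyde, which reacts poorly with the double helix. Nevertheless, short DNA travels with mildly fixed p53 protein through a cold detergent gel, revealing which assemblies bind it. How it is held remains unknown.

A mass spectrometrist might equally expect the delicate bond between cysteine and the protein tag ubiquitin to perish during boiling and digestion. Given abundant material and no reducing agent, it can still be identified, because a surviving fraction suffices. In both fields, a plausible argument for destruction discourages a measurement that works.

**Worked case**

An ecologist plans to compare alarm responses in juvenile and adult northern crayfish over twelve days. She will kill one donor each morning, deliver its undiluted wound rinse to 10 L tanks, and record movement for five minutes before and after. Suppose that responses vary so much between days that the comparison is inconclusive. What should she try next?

Her design accepts a changing source in exchange for freshness. That bargain is poor wherever preservation would leave enough signal to detect. Freezing stands where the detergent and the boiling stood, and the responding animal replaces the instrument, although no common chemistry is implied. Her donors may be contributing the scatter, and could obscure a real age difference.

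She should try a single frozen pool. Northern crayfish rinse can remain active for about a month at −20°C, even when diluted a hundredfold to one donor per 10 L. Why it persists is unknown. She should flush the cuts of three donors, including both sexes, with 100 mL each, then filter, pool and immediately freeze daily aliquots. Tenfold dilution after thawing leaves a safety margin, with 20 mL delivered per tank within 3.5 hours. Because laboratories disagree about frozen cue, she should confirm that hers reduces movement more than water does, and repeat that check throughout the experiment.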